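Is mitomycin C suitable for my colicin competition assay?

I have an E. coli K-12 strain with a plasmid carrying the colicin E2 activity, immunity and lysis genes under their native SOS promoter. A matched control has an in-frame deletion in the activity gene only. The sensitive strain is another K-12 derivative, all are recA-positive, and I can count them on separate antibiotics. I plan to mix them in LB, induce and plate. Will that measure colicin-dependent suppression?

Yes, your plan is suitable. Induction can mislead when a bacteriocin is expressed but has no ready way out of the cell. That is the likely problem with syringacin M, which has no known dedicated lysis gene, and whose co-cultures are dried and regrown to reveal suppression. Your operon includes a lysis gene, so SOS induction drives release as well as synthesis. You can go ahead without drying.

1. Grow at least three independent overnight cultures of each strain. Wash them to remove accumulated colicin, dilute them into fresh LB and grow them to early exponential phase at 37°C.
2. Try a short mitomycin C dilution series on the separate strains. Choose a dose that induces the producer, seen as a stall or fall in turbidity, while doing little harm to the sensitive strain.
3. Wash untreated exponential cultures and match their densities. Mix the sensitive strain 1:1 with the producer and, in another flask, with the deletion control. Plate samples for starting counts.
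4. Divide each mixture in two, add mitomycin C to one half and shake both at 37°C.
5. Sample at intervals, such as two and four hours. Promptly wash and dilute the cells to limit carryover of drug and free colicin, then plate selectively for both competitors.
6. For each time and treatment, calculate log10(sensitive CFU with deletion control / sensitive CFU with producer). Report the mean and spread across independent cultures. Where no colonies grow, use the detection limit to give a lower bound.

A value of 1 means that the colicin left tenfold fewer sensitive cells. Always compare mixtures given the same dose, since mitomycin C is itself toxic. Some suppression without the drug is normal, because a small fraction of producers induce spontaneously. Expect producer counts to fall after induction too, as releasing the colicin kills the cells that made it.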